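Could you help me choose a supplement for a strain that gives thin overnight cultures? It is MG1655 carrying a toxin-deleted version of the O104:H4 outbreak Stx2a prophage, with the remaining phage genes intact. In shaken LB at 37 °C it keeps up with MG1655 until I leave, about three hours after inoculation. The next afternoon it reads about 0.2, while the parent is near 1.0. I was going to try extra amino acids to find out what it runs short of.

Your prophage comes from the outbreak phage, whose K-12 lysogens can grow normally in plain LB and then crash shortly after stationary phase begins. That would happen after you go home. They finish at about 10-30% of the parent's OD, apparently through induction and lysis, so your cultures may lack no particular nutrient. A toxin-deleted version probably behaves likewise, but that needs checking before you try supplements.

1. Log both strains for 24 hours, and measure uninduced phage release alongside. Report doubling time, peak OD, final OD, and the loss, 1 − final/peak.
2. Run qPCR for a phage gene and a chromosomal reference on the exponential starter and the final unspun culture. Take ΔCt = Ct(phage) − Ct(reference) and ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt).
3. Count viable cells across any decline, and confirm by colony PCR that survivors keep the prophage.

A falling curve with a large copy increase supports induction. To look for an additional nutritional defect, repeat the curves and qPCR in minimal media and look for yield losses that do not track copy increases.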